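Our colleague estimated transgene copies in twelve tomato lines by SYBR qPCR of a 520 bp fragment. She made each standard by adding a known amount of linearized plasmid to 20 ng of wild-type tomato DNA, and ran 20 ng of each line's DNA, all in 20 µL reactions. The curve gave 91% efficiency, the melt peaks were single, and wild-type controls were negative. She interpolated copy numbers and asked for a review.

Her analysis can go ahead as it stands. A long SYBR product calibrated against plasmid deserves a second look when the standards contain almost no DNA and the samples contain plenty. Under those conditions the standards can amplify less efficiently, and sample counts come out high even though the calibration seems acceptable. That is when non-target DNA belongs in the shared master mix.

Here, every standard includes 20 ng of tomato DNA, just as every sample does. Both sit at 1 ng/µL, and the plasmid contributes negligible mass. Even the lowest standard is DNA-rich, so there is no gap for extra carrier to close.

She should keep the ordinary fit, Cq = slope × log10(copies) + intercept, and calculate each unknown as 10^((Cq − intercept)/slope). Dividing by the number of diploid genomes loaded, preferably measured with a single-copy reference gene, gives transgene copies per cell. As usual, she should confirm that replicates agree and that the unknowns fall within the standards' range. Nothing described calls for repeating the plate.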